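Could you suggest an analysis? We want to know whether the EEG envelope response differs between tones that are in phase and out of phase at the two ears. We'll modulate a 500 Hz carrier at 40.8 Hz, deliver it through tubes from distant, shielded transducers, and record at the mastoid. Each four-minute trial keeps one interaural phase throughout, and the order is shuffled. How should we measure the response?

Electrical pickup is the usual fear, but your shielding and tubes deal with that.

You'll be taking one frequency to represent one response, and anything else at that frequency would be counted with it. That needs a second source. Experiments that switch interaural phase 6.8 times per second have one, because the switching response's sixth harmonic lands on 40.8 Hz. It may explain their enlarged envelope peak, and makes modulation near 80 Hz safer for them. Your phase never changes within a trial, so there is no switching response to supply a harmonic.

Keep 40.8 Hz and use the standard analysis. Cut five-second epochs, reject artifacts, average the complex spectra, and read the magnitude at the modulation rate. Then compare the two conditions within listeners.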